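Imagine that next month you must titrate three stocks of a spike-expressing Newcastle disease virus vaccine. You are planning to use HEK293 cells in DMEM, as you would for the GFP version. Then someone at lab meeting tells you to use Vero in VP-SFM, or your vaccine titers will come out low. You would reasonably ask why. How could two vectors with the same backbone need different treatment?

The effect is clear, but its cause is unsettled. The spike vector reads lower on HEK293 in DMEM than on Vero in VP-SFM, and the GFP vector reads about the same on both by day 7. That is why validating with the reporter alone is unsafe.

Think about what a positive well requires. The virus has to infect, and you have to notice. The GFP vector does obvious damage in both cultures. The spike vector clumps Vero cells and breaks up the monolayer, but on HEK293 it mostly rounds a cell here and there. So you may be calling infected wells negative. Or the vector may really infect or spread less well in that setup, and then sharper scoring would gain you nothing. Nor can we assign the gap to the cells or the medium, because the two change together.

Happily, both explanations lead to the same choice, since Vero in VP-SFM is more sensitive either way. Judge any assay with the vaccine itself. Next month, put your three stocks on adherent Vero in VP-SFM with 1 µg/mL trypsin, read days 4 and 7, and calculate by Spearman–Kärber.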